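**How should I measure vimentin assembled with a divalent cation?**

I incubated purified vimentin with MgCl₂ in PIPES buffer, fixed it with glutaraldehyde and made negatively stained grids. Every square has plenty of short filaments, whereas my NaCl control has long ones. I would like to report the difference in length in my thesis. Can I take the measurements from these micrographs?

Measuring from stained grids is standard, and it misleads when the main product never shows up on them. That happens with zinc, where vimentin forms large bundles but grids carry only scant, irregular material, so you need to assemble on a slide and view it unwashed by light microscopy. You used magnesium, however, which gives short filaments readily seen by electron microscopy, just as you describe. Go ahead with your micrographs. Choose fields without regard to their appearance, trace filaments against the calibrated scale, and compare length distributions across independent reactions.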